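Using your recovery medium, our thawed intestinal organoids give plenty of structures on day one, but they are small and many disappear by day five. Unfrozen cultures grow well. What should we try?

The likeliest problem is that the fragments are too small or stressed to regrow, since dying pieces can still round up on day one.

1. Freeze larger fragments from actively growing cultures, two to four days after passage. Thaw quickly, wash out the DMSO promptly and pipette minimally.
2. Plate at twice your usual density, with 10 µM Y-27632 for the first two to three days unless already included.
3. Check that the medium provides fresh R-spondin, Noggin and EGF, plus Wnt for human cultures. Feed every two days.

Split one vial between the recovery medium and your usual growth medium, both with Y-27632, and compare on day five. If only the recovery medium fails, switch over and send us the lot number. If both fail, revisit freezing and storage.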